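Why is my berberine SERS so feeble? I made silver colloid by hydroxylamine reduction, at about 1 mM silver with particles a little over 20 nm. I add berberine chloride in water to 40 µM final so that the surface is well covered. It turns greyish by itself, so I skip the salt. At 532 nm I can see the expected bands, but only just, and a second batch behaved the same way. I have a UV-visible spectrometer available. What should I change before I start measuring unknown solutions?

**Best answer:** Cut the berberine to 1 µM. Pipette 100 µL of a 20 µM solution into 1.9 mL of unused colloid and acquire straight away. Both batches may be fine.

Without salt, your analyte determines how the silver clusters. For this combination, expect a pronounced maximum around 1 µM and a plateau several times lower from 10 to 100 µM, which is where you are working. Don't overcorrect, because at 0.1 µM you should expect no detectable signal. Charge reversal by excess berberine is a possible explanation for the decline, though it hasn't been established.

The grey colour doesn't tell you that the dose is right, since an excess also produces aggregates. Nor will working out a monolayer help. Reasonable particle counts give anything from about 0.2 to 5 µM.

The optimum is approximate and could move with another recipe, salt or a complex sample, so check yours:

1. Make fresh mixtures at 0.1, 1, 10 and 100 µM, then fill in around the winner, for example at 0.5 and 2 µM.
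2. Read them all at the same time after mixing and compare areas over 1242-1308 cm⁻¹. Allow 5-10% scatter between repeats.
3. Run each on your UV-visible instrument. Look for the mixture with the strongest band near 700 nm, which should be close to your best Raman sample.
4. Normalise a few other Raman bands to their own maxima. If their curves agree, a change in molecular orientation is unlikely to be responsible.

Compare your two batches at one shared concentration, because surplus berberine lowers the apparent enhancement factor. A 785 nm laser should give greater enhancement, but it won't change the shape of the curve.

For the unknowns, always run a dilution in fresh colloid as well. One intensity can belong to either side of the maximum, and a signal that rises on dilution shows that the original was on the high side.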